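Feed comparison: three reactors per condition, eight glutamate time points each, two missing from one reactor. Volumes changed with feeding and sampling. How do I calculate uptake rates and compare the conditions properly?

Calculate one uptake rate per reactor from a mass balance, then compare the three rates per condition.

Work in amounts. Cumulative glutamate consumed equals the starting concentration times starting volume, plus everything fed, minus everything removed in earlier samples, minus the current concentration times current volume. Each withdrawal removes its volume times the concentration at that time. Check whether samples were taken before or after feeding, since getting that wrong creates false spikes.

Plot cumulative consumption against time for the rate in mmol/h. For specific uptake, plot it against the time integral of total viable biomass (concentration times volume, integrated by trapezoids) and take the slope. Fit the same window or growth phase in every reactor, splitting phases if the plot bends. These are net rates, since cells can also make glutamate, particularly from glutamine.

Keep the reactor with missing points and fit its six measurements. If those samples were withdrawn, interpolate their concentrations only for the removal term. Check that dropping the same two times from the other reactors doesn't change your conclusion.

Compare the rates with Welch's t-test, or Welch's ANOVA for more than two conditions, pairing instead if reactors were run in matched batches. Show every reactor and report the difference with its 95% confidence interval, because with n = 3, a nonsignificant result can hide a sizeable effect.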